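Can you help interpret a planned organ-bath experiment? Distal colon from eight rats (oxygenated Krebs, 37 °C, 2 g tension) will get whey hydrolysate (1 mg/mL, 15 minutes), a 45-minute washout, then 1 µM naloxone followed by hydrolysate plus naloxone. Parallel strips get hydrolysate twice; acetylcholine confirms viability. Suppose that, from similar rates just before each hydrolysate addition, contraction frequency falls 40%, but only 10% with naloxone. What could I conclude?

You could conclude that the hydrolysate slows spontaneous colonic contractions largely through opioid receptors, provided the parallel strips respond about as strongly to their second exposure as to their first. That comparison tells you that the smaller response is due to naloxone and not to desensitisation or tissue fatigue.

Naloxone could in principle change the rhythm itself by blocking the tissue's own opioid tone. If it sped contractions up, that might offset the inhibition, and if it slowed them, there might be less room for a further fall. But naloxone is already present when you measure the second baseline, and that rate is similar to the first. It therefore has no appreciable effect of its own on frequency here, and the 40% and 10% falls can be compared directly. At 1 µM, it is also at a conventional concentration for opioid receptor blockade, while the acetylcholine response confirms that the muscle can still contract.

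About three quarters of the inhibition is thus naloxone-sensitive. This fits opioid-like peptides in the digest, although the hydrolysate could also act by releasing the tissue's own opioids, and this naloxone concentration does not identify the receptor subtype. The remaining 10% could reflect incomplete competitive blockade or a small non-opioid component. Report the change from first to second response in naloxone-treated versus parallel strips, using the eight rats as your replicates.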